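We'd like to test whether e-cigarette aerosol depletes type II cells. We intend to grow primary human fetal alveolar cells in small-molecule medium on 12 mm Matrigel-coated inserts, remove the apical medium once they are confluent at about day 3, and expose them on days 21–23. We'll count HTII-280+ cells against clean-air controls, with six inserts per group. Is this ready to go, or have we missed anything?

Look at what triggers your change of culture conditions. It is a milestone reached by the bulk of the cells, while your measurement concerns a subset with its own timetable. When the conditions that mature a tissue are poorer at expanding that subset, imposing them early leaves less of it to study.

In your inserts, confluence marks the completion of a type I-like layer. Type II cells appear in numbers later, on top of it, perhaps because the layer supports them. Your controls would therefore start with a reduced population. A real loss would be harder to distinguish from counting noise, and you could wrongly call the aerosol harmless to these cells.

Air-lifting at confluence gives fewer type II cells because they accumulate better under medium, so postpone it. Feed both chambers every two to three days until day 14, when you can expect roughly one cell in ten to be HTII-280+. Then lift, keeping the same medium below. A week in air maintains that population while junctions and surfactant production mature, and your exposure can still begin on day 21. The schedule has had limited testing, so confirm the plateau in your lot by staining submerged inserts on days 3, 7, 14 and 21, recording cells per area as well as percentages.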